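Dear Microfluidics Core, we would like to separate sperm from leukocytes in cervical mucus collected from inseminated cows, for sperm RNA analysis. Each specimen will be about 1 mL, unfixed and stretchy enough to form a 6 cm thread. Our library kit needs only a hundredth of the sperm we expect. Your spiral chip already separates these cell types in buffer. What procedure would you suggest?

Losing sperm in the tubing is the usual fear, but your hundredfold surplus covers that.

We are more concerned about putting a gel through a device whose settings assume a simple liquid. Gels may disperse as pieces instead of dissolving, and those pieces can take over the position where one class of particle should gather.

Viscous semen probably behaves this way: even diluted 50-fold, it can send most leukocyte-sized beads to the sperm outlet without disturbing the sperm. We can only suspect this of your mucus, but you would then mistake leukocyte transcripts for sperm RNA.

In semen, purification starts only after one or two passes have conditioned the fluid, so we suggest a recirculation pilot. Dilute one specimen to 50 mL and add fluorescent 10-µm beads. We will run four passes at our buffer setting, keeping only the outer output each time, which leaves about 3 mL. After each, we will count beads, leukocytes and sperm. If conditioning works, imaging should show the beads returning to the inner wall. Otherwise, we will dilute further or wash the cells first.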